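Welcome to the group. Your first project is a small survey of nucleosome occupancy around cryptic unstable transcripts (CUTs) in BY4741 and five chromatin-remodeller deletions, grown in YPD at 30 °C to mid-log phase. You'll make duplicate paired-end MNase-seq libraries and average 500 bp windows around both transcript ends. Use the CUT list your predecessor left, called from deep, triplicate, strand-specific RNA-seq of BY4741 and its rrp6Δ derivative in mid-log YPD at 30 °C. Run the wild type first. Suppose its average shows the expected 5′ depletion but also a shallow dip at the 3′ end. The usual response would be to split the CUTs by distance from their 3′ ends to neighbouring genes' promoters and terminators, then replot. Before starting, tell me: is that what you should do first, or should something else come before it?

Splitting by neighbours only makes sense if we trust the coordinates, so let's start with the list. An inherited annotation could mislead us if it came from another strain or growth condition, or confused the strands. Ours comes from the same background, medium, temperature and growth phase, with deep, replicated, strand-specific data. The rrp6Δ comparison is appropriate too, because CUTs are made in wild-type cells and become visible when their degradation is impaired. We have no reason to call them again.

Their 3′ ends are less sharp than their starts, since Nrd1, Nab3 and Sen1 terminate transcription over a zone, and RNA-seq boundaries are approximate. That could broaden a real feature and make it shallower, so we shouldn't interpret its exact position. It would not readily create a dip, though, and the expected 5′ depletion would reassure us that the coordinates and orientation are broadly right.

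Could MNase itself be responsible? It prefers AT-rich DNA, and apparent occupancy depends on the extent of digestion. That would matter before we claimed a termination-specific chromatin structure or a small difference between mutants. However, a naked DNA control or digestion series costs material and would still leave us asking whose depleted region we were seeing. It needn't precede a replot of existing data.

Then there is the geometry. CUTs are often only a few hundred bases long, and a centred 500 bp window reaches 250 bp upstream, so the shortest could bring their own promoters into the 3′ plot. We can see that within the same analysis. More generally, the yeast genome is so compact that a CUT often ends near another gene's promoter or terminator, both commonly depleted of nucleosomes. A subset of such CUTs could easily give a shallow average dip. If the dip follows those neighbours and fades in isolated CUTs, it is probably borrowed, whereas persistence would justify further investigation.

I am confident that nothing needs to come first, although the cause remains open. We'll split by distance to neighbouring promoters and terminators and replot, ordering each group by CUT length so that their own promoters are recognisable.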